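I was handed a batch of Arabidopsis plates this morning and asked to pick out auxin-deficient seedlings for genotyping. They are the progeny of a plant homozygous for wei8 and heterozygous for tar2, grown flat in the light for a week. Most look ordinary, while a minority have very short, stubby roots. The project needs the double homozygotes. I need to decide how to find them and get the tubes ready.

Could these conditions be hiding what I need? That happens with weak deficiencies, such as wei8 alone, which can pass for wild type until grown vertically for three dark days and four light days. But I am after wei8 tar2, whose deficiency is severe enough to show under routine conditions. Regrowing them that way would add nothing, and could make their siblings harder to tell apart from them. I will pick the stunted seedlings from these plates, take a few ordinary siblings for comparison, and confirm the genotypes as usual.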